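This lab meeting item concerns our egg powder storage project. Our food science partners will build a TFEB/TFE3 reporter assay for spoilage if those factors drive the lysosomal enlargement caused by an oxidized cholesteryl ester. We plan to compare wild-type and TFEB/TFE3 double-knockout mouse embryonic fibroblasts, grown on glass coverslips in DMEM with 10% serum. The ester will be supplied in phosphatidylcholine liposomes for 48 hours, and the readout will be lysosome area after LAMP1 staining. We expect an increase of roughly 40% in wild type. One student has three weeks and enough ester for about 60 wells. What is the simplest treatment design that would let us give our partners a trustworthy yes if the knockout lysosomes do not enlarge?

The obvious design is both genotypes with ester liposomes or matched ester-free liposomes. Suppose we get our 40% in wild type and nothing in the knockout. What would we know?

The matched vehicle accounts for phosphatidylcholine loading, and serum and glass are common to both arms. Selective loss of affected cells should show up in cell counts from the same images.

However, TFEB and TFE3 maintain the endolysosomal system, so knockout lysosomes might already be swollen or be unable to expand. Vehicle images would reveal the first problem, but only an independent swelling stimulus tests the second. A brief apilimod treatment would serve, since its early effect needs no new transcription.

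More worrying, the knockout might deliver fewer liposomes to its lysosomes, though results on uptake in these knockouts differ between labs. If the ester enlarges them simply by accumulating, poor uptake would give exactly our hoped-for result. Apilimod would not catch this because it enters by diffusion. Even restoring TFEB could mislead us, since it might restore uptake too. We therefore need to see delivery, which also checks one likely way that separately derived lines could differ.

So let's run both genotypes with vehicle liposomes, ester liposomes, and vehicle plus apilimod for the final hour or two. Two genotypes × three treatments × three coverslips × three independent experiments gives 54 wells, with 54 ÷ 3 = 18 needing ester. Both liposome preparations should carry a trace of fixation-compatible, nonexchangeable fluorescent lipid, which we measure inside LAMP1 compartments. We would score individual lysosome area blind and test the difference in ester response between genotypes, using experiments as replicates.

We say yes if the knockout response is clearly smaller and near zero despite comparable delivery and preserved swelling with apilimod. If either check fails, we report the result as inconclusive. We can expect the wild-type response, but the knockout outcome is open. With both checks passed, we could be reasonably confident, though short of certain with one knockout line.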